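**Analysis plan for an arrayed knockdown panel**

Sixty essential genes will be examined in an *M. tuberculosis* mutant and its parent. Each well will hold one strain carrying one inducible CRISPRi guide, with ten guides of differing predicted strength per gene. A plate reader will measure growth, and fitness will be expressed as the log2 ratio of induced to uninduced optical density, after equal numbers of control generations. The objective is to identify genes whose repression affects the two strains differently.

Two scores will be computed. In pooled *M. tuberculosis* screens, the area between curves can miss genes that are already highly sensitive, become more so in the mutant and lack a dose response. Comparing the curves at zero predicted strength adds candidates there. That gain is not established for this plate format, but we will use both scores by default.

Genes with uniformly severe growth defects will be retained. With strength s scaled from 0 to 1, each gene and strain will receive a Bayesian fit of f(s) = B/(1 + exp(−H(s − M))), with plateau B, steepness H and midpoint M. M may be negative, and f(0) will be estimated freely. We will derive 95% posterior intervals for area and for f_mutant(0) − f_parent(0).

Because intercepts may be unstable, genes called solely at zero strength will be checked for several weak guides with consistently larger raw strain gaps than similarly inhibitory guides against uncalled genes.

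Any gene with either interval excluding zero will be reported as a candidate, together with the score responsible.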